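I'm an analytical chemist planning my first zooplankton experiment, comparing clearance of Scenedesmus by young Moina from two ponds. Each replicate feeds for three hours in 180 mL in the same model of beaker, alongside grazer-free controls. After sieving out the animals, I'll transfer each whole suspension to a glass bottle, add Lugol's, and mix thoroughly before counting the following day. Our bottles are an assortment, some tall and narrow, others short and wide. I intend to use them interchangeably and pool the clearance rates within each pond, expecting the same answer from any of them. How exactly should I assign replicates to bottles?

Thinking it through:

My starting view is that bottle shape should not matter. Vessel geometry can affect grazing through algal settling and animal behavior, but all the feeding here happens in identical beakers. By the time a suspension reaches its bottle the Moina are gone, and Lugol's then stops algal growth.

For the bottles to give different answers, they would have to change the counted concentration after fixation. The best candidate is settling, since iodine-fixed cells sink and will reach the bottom sooner in a shallow bottle. That would matter if I sampled an undisturbed suspension or siphoned off supernatant after a fixed time. Here the whole suspension is kept and mixed thoroughly, which erases its settling history.

Could cells be lost to the walls? Wetted area differs, but all the bottles are glass, and I expect little differential loss from 180 mL overnight followed by mixing. Headspace might alter iodine loss slightly, though hardly enough in a capped bottle to compromise a tough-walled alga like Scenedesmus in one day. Clearance depends on the log ratio of control to grazed concentration, so any shared proportional loss cancels as well. I would expect what remains to be well below counting error and variation among groups of animals.

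None of these mechanisms gives me a credible shape effect, so I am confident the bottles can be used interchangeably. I would number those that hold the sample with room to mix, shuffle the numbers, and assign them down the list of beakers, including both ponds and the controls. There is no need to match or block by shape. Mix just before withdrawing each counting aliquot, and pool the clearance rates within each pond as planned, keeping each beaker as one replicate.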